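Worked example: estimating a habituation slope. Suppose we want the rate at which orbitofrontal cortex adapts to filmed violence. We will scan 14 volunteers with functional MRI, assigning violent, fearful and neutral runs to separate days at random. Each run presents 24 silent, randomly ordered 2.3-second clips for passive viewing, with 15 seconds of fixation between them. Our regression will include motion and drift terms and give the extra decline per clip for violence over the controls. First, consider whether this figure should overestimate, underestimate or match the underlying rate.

The figure should roughly match the underlying rate, although with 14 volunteers it may be imprecise.

Randomising clip order means that especially striking scenes do not systematically come first. Randomising days does the same for familiarity with the scanner. The 15-second gaps let most of each haemodynamic response subside, so we can distinguish a shrinking response from a drifting baseline, and any fatigue common to all three runs subtracts out.

We might wonder whether volunteers increasingly look away from the violence, which would pass for adaptation. To inflate our slope appreciably, avoidance would have to grow through the run, occur in a good share of volunteers, and exceed any avoidance of the fearful clips. The design gives it little room. Each clip appears abruptly where the viewer is already looking and lasts only 2.3 seconds, and sudden human action draws the eyes strongly. Much of the event has registered before someone could decide to turn away. Any flinching is also at least as likely early on, when the material is most startling, and that would flatten the decline. Changing gaze is therefore unlikely to contribute much.

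We fit response against clip number for each condition in each volunteer, subtract the average control slope from the violent slope, and report the group mean with its confidence interval. A negative value estimates the extra adaptation to violence per clip over these 24 exposures.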